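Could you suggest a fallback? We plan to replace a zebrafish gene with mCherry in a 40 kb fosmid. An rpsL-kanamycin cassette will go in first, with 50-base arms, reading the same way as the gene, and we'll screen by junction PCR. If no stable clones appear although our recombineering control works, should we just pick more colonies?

Your route passes through a construct that you will discard, but that bacteria must first maintain. The layout of such a construct can decide whether it is recoverable, however little it matters to the product. If your cassette-bearing fosmid is unstable, more picking could yield nothing, and you might abandon a workable target.

In BACs carrying human transthyretin, this cassette gives no stable intermediate when it follows the gene, but works when reversed. Nobody knows why, and the evidence covers one locus, so for a fosmid it is only a suspicion.

To test it, keep your arms and exchange the two cassette-binding segments of the primers. Build both orientations side by side, pairing the junction primers to suit each. Continue with whichever retains the expected digest and streptomycin sensitivity after retransformation and regrowth, and insert mCherry in the gene's direction either way.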